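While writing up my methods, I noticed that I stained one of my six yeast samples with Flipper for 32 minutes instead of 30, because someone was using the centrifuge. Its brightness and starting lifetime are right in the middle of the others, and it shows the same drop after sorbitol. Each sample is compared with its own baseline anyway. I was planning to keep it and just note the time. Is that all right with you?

Yes, keep it. Two extra minutes on a 30 minute stain is a very small difference, its brightness and starting lifetime show that it labelled like the others, and you are comparing it with its own baseline anyway.

Record the 32 minutes in your notebook or sample table. In the methods, "cells were stained for 30 min (32 min for one of six samples)" covers it, and you can analyse all six together as planned.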